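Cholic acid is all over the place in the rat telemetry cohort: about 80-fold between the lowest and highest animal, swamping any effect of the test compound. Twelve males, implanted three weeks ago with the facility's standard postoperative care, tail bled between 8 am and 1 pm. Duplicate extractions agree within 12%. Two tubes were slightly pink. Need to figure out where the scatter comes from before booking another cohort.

My best bet is feeding and sampling time, on top of large natural differences between rats, which can exceed 80-fold even in untreated animals. Unconjugated cholic acid depends on gut transit and bacterial deconjugation, and my five-hour window catches animals at different stages after their night's feeding. Duplicates within 12% clear the extraction, and slight hemolysis in two tubes can't explain 80-fold.

Next is the postoperative care, which may have included an antibiotic such as enrofloxacin. Injections count too, since even a drug cleared mainly by the kidneys may reach the gut and lower secondary bile acids. Gut bacteria can still be recovering unevenly at three weeks, so I need the drug, dates and any extra courses for each rat. Less likely is a liver problem or implant infection in one or two animals, which would stretch the range by itself.

I'll first plot log cholic acid against bleed time, marking treatment, cage and pink tubes, and pull the surgical records and weights. Then I'll run leftover plasma for taurocholate, deoxycholate and the muricholates. If unconjugated acids move together and track the clock, that favors timing. Low cholic acid with scant deoxycholate and preserved or raised taurocholate points to disturbed gut bacteria. High conjugates with raised ALT or bilirubin point to the liver, and that animal should go to the vet.

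Before booking anything, I'll rebleed these twelve off compound on two days a few days apart, pulling food at lights on and sampling four to five hours later, within one hour and in random order. If the spread collapses, it was mostly timing. If the same rats stay high or low, it's the animals, and fecal deoxycholate should help show whether their bacteria are responsible.

The next cohort gets that fixed schedule, two predose baselines and randomization by baseline level. If antibiotics are implicated, I'll ask the vet about omitting them or allowing longer recovery. Should the scatter persist, I'll use a crossover if the compound washes out, or switch to 24-hour fecal bile acids, and size the study from the log-scale variance.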